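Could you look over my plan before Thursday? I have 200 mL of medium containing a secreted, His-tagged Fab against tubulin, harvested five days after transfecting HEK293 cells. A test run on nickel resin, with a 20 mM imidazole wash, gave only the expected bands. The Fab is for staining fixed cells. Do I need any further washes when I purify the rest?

Your current wash is enough. I would consider another for protein secreted by methanol-induced Pichia, which can stay yellow with bound pigment despite salt washes and a spotless gel. There I would try 20 column volumes of the detergent LDAO at 1%, followed by 30 of plain buffer. Your Fab comes from HEK293 cells, so that source of pigment is absent.

On Thursday, load medium dialyzed against PBS, repeat your 20 mM imidazole wash and elute at 300 mM. Then desalt the Fab and titrate it on your fixed cells.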